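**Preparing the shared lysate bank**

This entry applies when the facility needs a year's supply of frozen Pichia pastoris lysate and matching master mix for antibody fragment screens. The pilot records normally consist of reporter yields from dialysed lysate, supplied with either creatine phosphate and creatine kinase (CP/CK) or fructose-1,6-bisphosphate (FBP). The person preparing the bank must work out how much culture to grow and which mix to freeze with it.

Pilot yields reflect both the fuel and the treatment of the lysate. Dialysis probably depletes small molecules needed to metabolise FBP, whereas CP/CK supplies a complete ATP-regenerating reaction. Without dialysis, FBP can overtake CP/CK and give around double its yield. Do not size the bank from dialysed pilots alone.

1. **Make an undialysed pilot.** This matters most, because it preserves the cells' metabolites. Per gram of washed pellet, add 1 mL of buffer (30 mM HEPES at pH 7.4, 100 mM potassium acetate, 2 mM DTT, protease inhibitors). Disrupt cold with 0.5 mm zirconia beads, beginning with two 15-second rounds. Centrifuge at 1,500 g (five minutes) and 8,000 g (ten minutes).

2. **Dialyse a sample for comparison.** Assay each preparation at 35% with each fuel at 20 mM. A single reporter and no-template wells keep the readings comparable.

3. **Justify every supplement.** Screen crude lysate with and without 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, covering all eight combinations three times. Exclude those without benefit. NAD can be harmful here, and supplementation is no dependable repair for dialysed stock.

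4. **Adjust interacting ingredients together.** Use a central composite design for FBP, magnesium, buffer, nucleotides and potassium, with squared and pairwise terms. Work outward from 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM remaining NTPs and 0.1 mM amino acids. For fairness, refine CP/CK separately.

5. **Validate before scaling.** Review lack of fit and predicted R², and retest in independent batches, because FBP's advantage is not firmly established.

6. **Size the bank.** Select crude lysate with FBP if it performs at least as well as the best CP/CK option. Calculate culture volume from the confirmed yield. Reserve CP/CK for users who need desalted material.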